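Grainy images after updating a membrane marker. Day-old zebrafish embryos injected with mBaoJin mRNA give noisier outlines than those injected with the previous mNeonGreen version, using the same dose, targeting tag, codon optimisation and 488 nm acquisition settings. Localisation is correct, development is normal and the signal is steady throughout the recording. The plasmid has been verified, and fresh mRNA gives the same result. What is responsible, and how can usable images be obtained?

Most likely it is mBaoJin itself. As a membrane marker in day-old zebrafish it is dimmer than mNeonGreen at 488 nm, and the weaker signal looks grainy. Purified-protein brightness overstates its signal in embryos, possibly because of folding, maturation or turnover.

Raise the laser power, since mBaoJin bleaches slowly. To find how much, co-inject each version with the same red membrane mRNA and compare background-subtracted green-to-red ratios in siblings. If mBaoJin gives 60% of the mNeonGreen ratio, for example, divide the old power by 0.6. Use a detection window of roughly 495 to 550 nm, because mBaoJin emits about 10 nm bluer and the old settings may clip it. Confirm that the outlines recover and development stays normal.

Doubling the line averaging or opening the pinhole to about 1.5 Airy units also helps, at some cost in speed or sectioning, whereas extra gain adds no photons. If outlines remain poor, return to mNeonGreen for short recordings or test mStayGold for long ones, as it should roughly match mNeonGreen at the original power and fade more slowly.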